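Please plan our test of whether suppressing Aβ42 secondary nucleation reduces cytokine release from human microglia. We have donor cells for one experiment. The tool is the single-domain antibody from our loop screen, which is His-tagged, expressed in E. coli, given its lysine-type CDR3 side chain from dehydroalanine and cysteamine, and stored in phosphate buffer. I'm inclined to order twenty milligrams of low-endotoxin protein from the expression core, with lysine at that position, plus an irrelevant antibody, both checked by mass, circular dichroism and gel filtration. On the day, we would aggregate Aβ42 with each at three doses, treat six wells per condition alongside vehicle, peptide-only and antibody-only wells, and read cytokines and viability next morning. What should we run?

The protein I would order differs slightly from the one we screened. Cysteamine addition to dehydroalanine supplies a lysine-like amine, but it also puts sulfur in the side chain and can leave both configurations at the alpha carbon. Both amines should be mostly charged at culture pH, so ordinary lysine will probably work, and it avoids carrying modification reagents onto cells. Still, activity could depend on the sulfur or the D form, and mass, circular dichroism and gel filtration would all pass a folded but inactive antibody.

Bacterial endotoxin could drive cytokines, but the low-endotoxin preparation and antibody-only wells cover that. The His tag can bind metals and phosphate can precipitate calcium, though a similarly tagged control and matched vehicle should expose either effect. A single domain has no Fc to engage microglial receptors, and the viability readout will flag cytokine loss through cell death.

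The antibody also changes when aggregation happens. If I collect late, peptide alone may have become mostly fibrils while the inhibited reaction is passing through its oligomer peak. A working inhibitor could then appear useless or inflammatory. I cannot predict that timing well enough to stake our only donor cells on it.

I will order the lysine version and irrelevant control. Before committing cells, I will run one thioflavin T plate with both at the three doses, unseeded and lightly seeded, using the intended Aβ42 batch and conditions, with the screened antibody as a benchmark. If the new protein reproduces its inhibition, I will run the planned six-well groups, collecting all dye-free reactions at the peptide-only half-time from that plate. If it does not, the cells wait for a low-endotoxin batch of the original. Dose-dependent cytokine reduction against the irrelevant antibody, with viability preserved, would support our hypothesis in this donor.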